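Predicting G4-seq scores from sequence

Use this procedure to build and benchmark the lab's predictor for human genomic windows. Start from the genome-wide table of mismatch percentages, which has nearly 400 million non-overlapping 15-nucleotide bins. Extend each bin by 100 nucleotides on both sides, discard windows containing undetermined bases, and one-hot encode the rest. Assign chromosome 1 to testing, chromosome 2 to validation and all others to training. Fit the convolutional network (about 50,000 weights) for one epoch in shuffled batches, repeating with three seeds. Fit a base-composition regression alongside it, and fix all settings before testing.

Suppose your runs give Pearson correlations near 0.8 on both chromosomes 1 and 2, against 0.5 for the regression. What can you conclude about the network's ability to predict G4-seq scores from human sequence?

Neighbouring windows overlap heavily, but splitting by chromosome keeps those overlaps within one set. Repeats can still place identical or similar sequences in training and testing, so consider whether memorisation could explain the score. The network has about 50,000 weights and sees over 300 million windows once each, which is thousands of windows per weight. It has no room to store individual examples on a scale that would move a chromosome-wide correlation. It can learn the typical scores of abundant repeat families, but those are part of the human sequence it is meant to predict.

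Chromosome 1 played no part in choosing settings, and its agreement with chromosome 2 gives no sign of overtuning. With millions of bins in each, sampling error is far smaller than the gap between the models.

Conclude that the network predicts G4-seq scores well on held-out human chromosomes and captures sequence information beyond base composition, accounting for roughly 64% of the variance against 25% for the regression.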